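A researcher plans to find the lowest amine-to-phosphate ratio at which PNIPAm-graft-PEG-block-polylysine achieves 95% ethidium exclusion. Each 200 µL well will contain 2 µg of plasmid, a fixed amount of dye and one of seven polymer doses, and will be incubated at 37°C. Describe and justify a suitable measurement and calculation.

**Model answer.** The component being varied has access to the reporter as well as to its intended target. A change in the reporter's performance is then indistinguishable, in a single reading, from a change in the target. Viability testing has a comparable trap: prostate cancer cells given anti-androgens seem to convert more resazurin dye apiece, mimicking growth.

Here, dimming of ethidium by polymer would count as exclusion, so an inadequate dose could pass the 95% threshold. These copolymers can quench about a quarter of the dye's fluorescence in the absence of DNA. Even a sample matching dye alone may therefore fail the criterion.

Because that estimate is preliminary, the background must be measured for all seven doses. On one plate, read dye alone (B), plasmid with dye (D), each polyplex (S), and a polymer-plus-dye blank (P) matched in concentration, buffer and warming. Compute 100 × (S − P)/(D − B), check that the curve levels off, and select the lowest ratio, if any, giving 5% or less.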